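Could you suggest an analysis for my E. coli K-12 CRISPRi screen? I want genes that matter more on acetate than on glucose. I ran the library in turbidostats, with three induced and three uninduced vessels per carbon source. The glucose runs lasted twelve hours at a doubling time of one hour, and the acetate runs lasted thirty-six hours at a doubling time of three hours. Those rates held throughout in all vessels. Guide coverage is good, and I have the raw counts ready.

Most people would start with a DESeq2 interaction model on the raw counts, and that is the right choice for you. The thing to rule out is unequal generation numbers. When one screen goes through more doublings, log2 fold changes may not grow in proportion, and dividing by generations can produce false condition-specific hits. That is when aligning estimated strain doublings by cyclic LOESS is worth considering. Your run times differ threefold, but 12/1 and 36/3 both come to twelve generations, so there is no mismatch to repair.

Drop guides poorly covered in the uninduced vessels, then fit ~ carbon * induced, with glucose and uninduced as the reference levels. Test the interaction against an effect threshold, for example lfcThreshold=1 with adjusted P below 0.05. A negative interaction means that the knockdown depletes more on acetate over the same number of doublings.

Favor genes supported by several guides, and set aside guides that hit the count floor on both substrates. Finally, build your best candidates individually and measure their growth rates in both media.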